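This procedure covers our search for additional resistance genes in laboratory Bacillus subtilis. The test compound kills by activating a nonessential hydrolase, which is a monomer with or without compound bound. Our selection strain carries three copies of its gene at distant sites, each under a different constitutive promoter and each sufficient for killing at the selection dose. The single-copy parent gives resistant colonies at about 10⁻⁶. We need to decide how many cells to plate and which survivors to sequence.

Extra copies can fail to lower resistance frequency when a drug activates an oligomer. There, an assembly-defective missense subunit can trap normal subunits in inactive complexes, especially if it comes from a drug-induced native copy that swamps the others. This hydrolase works alone, so a defective molecule has no partners to trap. Each intact copy still kills the cell, and the usual masking approach applies.

1. Multiply the frequencies for the three copies. Independent loss of all three comes to roughly 10⁻¹⁸, which is negligible at bench scale. This figure does not cover other routes to resistance, such as reduced uptake.

2. Verify the three loci, then grow several independent cultures from single colonies. Separate cultures keep the descendants of one early mutant from filling the collection.

3. Spread about 10¹⁰ cells in total across selective plates, at a density that gives a clean background. A large population is appropriate because the common route to resistance is masked and the remaining routes may be rare.

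4. Plate about 10⁸ parent cells alongside them. Roughly 100 colonies are expected, which checks that the plates allow resistant mutants to grow.

5. Count dilutions on drug-free agar. Dividing resistant colonies by viable cells plated gives comparable frequencies for the two strains.

6. Restreak survivors and measure their minimal inhibitory concentrations. This removes colonies that survived without heritable resistance.

7. Sequence the genomes of confirmed isolates and the starting strain. Check the hydrolase loci in those data, since recombination can occasionally spread a mutation between copies. Give priority to other genes altered in several independent cultures.

8. Rebuild each candidate mutation in the starting strain and retest it. This establishes that the change causes resistance, although showing that the gene encodes a direct target takes biochemical work.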